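Can an obstacle be real if it makes no difference by the end? Biologists block protein synthesis with cycloheximide to learn whether a gene's activation requires new protein. Some genes stall and later rebound, probably because the drug also triggers stress signals and removes feedback brakes. A late sample wrongly suggests no requirement. Any delayed measurement can conceal an obstacle that is eventually overcome.

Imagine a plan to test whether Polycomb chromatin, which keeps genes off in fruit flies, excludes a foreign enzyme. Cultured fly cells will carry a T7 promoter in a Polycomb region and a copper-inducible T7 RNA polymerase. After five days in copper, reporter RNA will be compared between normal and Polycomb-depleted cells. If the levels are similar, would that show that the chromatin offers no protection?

The plan sets something going and checks it once, several cell generations later, leaving ample time for an early gap to close. Chromatin stands where the drug stood, and the reporter is the gene that might rebound. Similar levels could therefore mean either no barrier or a strong one gradually breached, and choosing the first could write off real protection.

For flies this is only a suspicion, but in budding yeast it happens. The silenced HMR locus represses T7 polymerase some 200-fold two hours after induction, and only two- to threefold under constant induction. Yeast workers should therefore grow cells in raffinose, add the inducer galactose, and sample early. Do the equivalent here: grow without added copper, induce, and sample from the first appearance of polymerase through day five, checking that both lines make equal amounts. A barrier that leaks should show as an early difference that later shrinks.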